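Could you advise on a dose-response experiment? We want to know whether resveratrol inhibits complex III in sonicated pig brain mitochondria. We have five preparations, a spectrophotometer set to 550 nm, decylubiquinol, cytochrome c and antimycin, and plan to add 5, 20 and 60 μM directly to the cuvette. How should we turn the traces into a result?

Bear in mind that you are adding something that can donate electrons to an assay that counts them. If it offers a route around the enzyme, that route may carry more traffic when the enzyme is shut down. Subtracting the blocked rate then removes some real activity too.

This is probably why high resveratrol concentrations can raise the antimycin-insensitive rate with no drop in the total. A total fixed at 100, with background going from 10 to 40, would look like one-third inhibition.

Even a blank at every dose therefore can't make the difference sufficient evidence. Measure initial rates with and without antimycin, express the changes from each preparation's vehicle with confidence intervals, and graph both rates alongside their difference in identical units. Inhibition is supported if the total drops while the background stays put. If the background climbs under a level total, suspect interference, and if both move, both may contribute. In either of those cases, measure oxygen consumption before claiming an effect on catalysis.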